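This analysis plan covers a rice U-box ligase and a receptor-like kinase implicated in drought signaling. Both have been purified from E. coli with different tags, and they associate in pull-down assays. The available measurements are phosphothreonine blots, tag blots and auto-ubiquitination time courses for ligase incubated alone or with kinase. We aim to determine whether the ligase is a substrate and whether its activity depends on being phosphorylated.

A phosphothreonine band records phosphate gained at any stage, including growth in bacteria. Host kinases may modify even a protein with no kinase domain, filling sites and switching it on. Support for this is qualitative and narrow, but the existing comparison cannot exclude it.

We will therefore compare untreated, mock-treated, dephosphorylated and rephosphorylated ligase from one batch. Lambda phosphatase will be titrated to a signal plateau and then removed by repurification. Rephosphorylation will run for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP, alongside a kinase-dead control.

The outcomes will be phosphothreonine signal divided by tag signal, and ubiquitination by equal amounts of ligase. The primary contrast will be active versus dead kinase on dephosphorylated protein. We will check that ubiquitinated kinase does not contribute to the ladder.

Loss of both outcomes relative to mock, followed by rescue, will support activation by phosphorylation. Activity retained after verified dephosphorylation will indicate independence in this assay. Claiming a strict requirement will await site mapping and mutagenesis.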